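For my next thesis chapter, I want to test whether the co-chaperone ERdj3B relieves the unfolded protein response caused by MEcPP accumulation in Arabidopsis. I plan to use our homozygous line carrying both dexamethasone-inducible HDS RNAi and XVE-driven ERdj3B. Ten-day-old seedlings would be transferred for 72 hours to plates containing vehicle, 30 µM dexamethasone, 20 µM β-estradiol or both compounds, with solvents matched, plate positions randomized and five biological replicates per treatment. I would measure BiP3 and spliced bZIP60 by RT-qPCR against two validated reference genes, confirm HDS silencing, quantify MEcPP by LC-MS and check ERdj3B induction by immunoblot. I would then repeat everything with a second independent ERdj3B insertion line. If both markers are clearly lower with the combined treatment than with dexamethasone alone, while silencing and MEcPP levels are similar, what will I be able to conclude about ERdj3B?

Similar silencing and MEcPP levels would remove the most obvious alternative, that the second treatment merely weakens the trigger. Matched solvents and randomized plates deal with handling, and the second line makes an insertion effect unlikely.

But think about what separates your two key plates. One has extra ERdj3B, and it also has three days of 20 µM estradiol and an active XVE transcription factor. Estradiol is often well tolerated by Arabidopsis, but it enters membranes and is metabolized, while XVE may affect other genes. If either slows growth or secretory protein production, the folding load could fall and take both markers with it. Your second line would reproduce that faithfully. The plate with estradiol alone cannot settle it, because the markers in unstressed seedlings have little room to fall. Dexamethasone and its receptor construct can cause stress too, although they are present on both key plates and so would not by themselves explain the difference.

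Then consider the protein. ERdj3B works with BiP, which restrains the stress sensors as well as folding clients, so extra ERdj3B might quieten signalling without improving folding. And since spliced bZIP60 drives BiP3, your two markers are partly one observation.

As designed, you could conclude that estradiol treatment of these lines lowers the markers without lowering MEcPP. I would think ERdj3B the likeliest cause, but you would not have shown it. So add one line, carrying the same HDS RNAi insertion and XVE without ERdj3B, and run it through the same four treatments. If estradiol leaves its markers high, you can say with good confidence that extra ERdj3B is sufficient to dampen this arm of the response in seedlings accumulating MEcPP. Whether it restores folding, or normally does this at native levels, would remain open.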